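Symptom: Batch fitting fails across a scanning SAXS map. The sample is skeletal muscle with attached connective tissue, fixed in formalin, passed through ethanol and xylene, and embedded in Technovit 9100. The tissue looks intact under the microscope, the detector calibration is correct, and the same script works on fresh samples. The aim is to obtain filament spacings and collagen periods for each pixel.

Move the muscle windows to about 1.4 times native q, near 0.25 and 0.43 nm⁻¹, because the lattice can survive this resin while shrinking out of the usual windows. Refine on summed equatorial profiles, then fit two broad Gaussians plus background. Enable collagen fitting only if summed meridional profiles show orders at q = 2πn/D, with D around 64–67 nm. These can vanish entirely although collagen remains. Neither toughness nor behaviour in ethanol alone predicts which peaks survive. Evidence is limited, so verify the shift against unprocessed tissue.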